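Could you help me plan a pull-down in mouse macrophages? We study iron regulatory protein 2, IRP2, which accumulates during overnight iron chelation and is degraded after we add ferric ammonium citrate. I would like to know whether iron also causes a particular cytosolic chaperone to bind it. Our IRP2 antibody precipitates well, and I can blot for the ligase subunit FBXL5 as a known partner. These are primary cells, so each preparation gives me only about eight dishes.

Most people would begin by putting MG-132 in every dish to hold on to IRP2. I would start without it and keep the iron treatment short, because the drug can weaken a real interaction while making the blot look healthier.

The warning comes from sterol regulation, where MG-132 can increase both HMG CoA reductase and the Insig-1 recovered with it, yet lower the recovery of its partner UBIAD1. By the same logic, fine IRP2 and FBXL5 bands would not make an empty chaperone lane trustworthy. Including the drug in your no-iron control would not help either, since the response to iron might itself be blunted. There is little evidence on how large or widespread this effect is, so let your own cells decide.

1. Spend the first preparation on timing. Add iron without inhibitor and precipitate at, say, 0, 30, 60 and 120 minutes. Probe for all three proteins, and take the earliest time with clear partner binding and usable IRP2, even if IRP2 is already declining.
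2. Split the next preparation between vehicle and iron for that interval, both free of MG-132. With so few dishes, pooling cells into these two samples is your best use of them.
3. Extract on ice with a mild detergent and protease inhibitors, then precipitate IRP2. Reserve some iron-treated extract for nonspecific IgG.
4. Look for increased FBXL5 binding with iron. For the chaperone, compare (chaperone band − background) / (precipitated IRP2 band − background) between samples.
5. When you have enough cells, test vehicle and iron with and without MG-132 on the same day. Some partners are easier to catch with the drug, and this will show which way yours goes.

If you ever get a negative from inhibited macrophages alone, record it with that qualification and complete step 5 before abandoning the chaperone.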